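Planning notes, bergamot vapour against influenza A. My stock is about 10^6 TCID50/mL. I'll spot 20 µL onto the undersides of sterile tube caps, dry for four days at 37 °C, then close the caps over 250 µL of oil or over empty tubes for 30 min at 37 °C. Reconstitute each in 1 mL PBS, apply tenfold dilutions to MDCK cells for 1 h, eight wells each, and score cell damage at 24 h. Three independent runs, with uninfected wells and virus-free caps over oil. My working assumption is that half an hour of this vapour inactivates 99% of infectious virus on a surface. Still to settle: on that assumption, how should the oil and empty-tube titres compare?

Each cap starts with 2 × 10^4 TCID50, so perfect recovery into 1 mL would give 2 × 10^4 TCID50/mL. With 100 µL per well, the detection limit is roughly 10 TCID50/mL if I include undiluted sample. To see a 99% drop, the empty-tube caps must retain about 10^3 TCID50/mL, so I can afford little more than one log of loss before exposure.

Four days at 37 °C will cost far more than that. Influenza is enveloped and survives poorly when dry and warm. Drying itself often takes roughly a log, and infectivity keeps falling over hours to a day or two. The amount depends on humidity and the protein in the stock, but I should expect three or more logs to be gone before the oil is introduced. Both sets of caps share this loss, but it leaves almost nothing to compare. Scoring at 24 h will also miss wells that received only a little virus.

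I'll instead dry just until the spots are visibly dry, roughly 30 to 60 minutes at room temperature, check recovery first, and score at three to five days with trypsin in the medium. With enough surviving virus, the oil titre should then be 100-fold lower.

As currently planned, both titres will probably be at or below the detection limit, with no measurable difference even if the vapour works exactly as assumed.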